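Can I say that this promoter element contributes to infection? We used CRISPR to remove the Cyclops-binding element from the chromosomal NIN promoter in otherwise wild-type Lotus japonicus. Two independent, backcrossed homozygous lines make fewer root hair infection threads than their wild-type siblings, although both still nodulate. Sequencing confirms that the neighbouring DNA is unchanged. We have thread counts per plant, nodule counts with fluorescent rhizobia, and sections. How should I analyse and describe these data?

The effect of a promoter mutation depends on how much enhancer support remains around it. This causes trouble in complementation constructs where a distant enhancer is reduced to little more than its conserved core. Rescue can be so marginal that losing one motif also stops a process that would continue with longer flanks.

You edited the chromosome, where the enhancer retains all its flanking DNA and its native position. That concern does not apply, and the ordinary comparison with siblings is the right one.

Treat each plant as a replicate. Compare threads per unit root length between each line and its wild-type siblings, and report effect sizes with confidence intervals. Analyse total and infected nodules separately, using your sections to confirm the fluorescence scoring. Show the two alleles individually, because their agreement argues against an unrelated mutation.

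If the reduction holds in that analysis, write that the element promotes root hair infection, and that some threads and nodules can form without it. Avoid calling it essential, since both processes still occur.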